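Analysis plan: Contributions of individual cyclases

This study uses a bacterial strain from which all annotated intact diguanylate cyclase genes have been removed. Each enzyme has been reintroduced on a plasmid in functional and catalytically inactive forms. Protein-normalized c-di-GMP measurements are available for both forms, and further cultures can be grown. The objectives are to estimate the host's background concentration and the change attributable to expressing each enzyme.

Background will be defined as E, the concentration in the deletion host carrying empty vector. Inactive constructs will not be used to estimate it, because their expression can make even a near-wild-type pool undetectable. That behavior is not consistently seen between laboratories, so we will test for it here.

We will measure E concurrently with active constructs (A), inactive constructs (I) and vector-carrying wild type, under matched induction, selection and growth phase. The primary outcome will be A − E. Secondary outcomes will be I − E, for the inactive protein's effect, and A − I, for dependence on catalysis. Nondetects will enter as upper bounds. Should E be unavailable, background will be reported as undetermined.

A detectable E will prompt a search for pseudogenes retaining a catalytic domain downstream of a premature stop or frameshift, as these may still yield enzyme. Candidates that raise c-di-GMP over vector and domain-deleted controls will be deleted, and the resulting strains compared with their immediate parents. A riboswitch reporter will provide independent verification across times and conditions.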